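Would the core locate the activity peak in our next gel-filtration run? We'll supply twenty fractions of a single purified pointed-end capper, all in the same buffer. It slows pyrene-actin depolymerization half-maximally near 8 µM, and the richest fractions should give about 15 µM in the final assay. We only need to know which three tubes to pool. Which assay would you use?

Any one assay will show an inhibitor opposing either assembly or disassembly, and its potency in the two can differ greatly. Some pointed-end cappers stop growth with about a hundredfold less protein than they need to slow shrinkage. Depolymerization would then give a misleading picture of their strength relative to tropomodulin.

Yours could well be one of them, but that matters when a midpoint is read as an affinity or used to rank different proteins. You are comparing amounts of the same protein. However potent it is against growth, the richest tubes stay the richest, and 15 µM falls in the responsive part of its depolymerization curve.

We'll use our standard dilution assay. We will incubate barbed-end-capped pyrene filaments with an equal volume of each fraction, dilute to 0.1 µM actin, and fit the decays. Pool the three neighboring fractions with the slowest rates.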